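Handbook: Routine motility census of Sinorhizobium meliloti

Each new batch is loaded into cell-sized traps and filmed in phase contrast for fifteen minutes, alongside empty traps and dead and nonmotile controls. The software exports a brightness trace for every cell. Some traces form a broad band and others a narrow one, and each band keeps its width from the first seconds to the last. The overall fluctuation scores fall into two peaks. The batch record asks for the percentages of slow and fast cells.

1. Use one score for each complete recording. Such scores exaggerate the slow fraction when trapped bacteria alternate between strong motion and extended quiet phases. Here every trace holds its amplitude for fifteen minutes, so a single number represents the cell well.

2. Divide the standard deviation of each trace by that of an empty trap. This expresses motion relative to imaging noise.

3. Score the controls in the same way, using recordings made at the same flow. They show how much signal occurs without swimming. Keep sample cells that overlap them, because removing those would undercount the low group.

4. Fit two Gaussians to the sample scores and inspect the overlay. Enter the component weights as the slow and fast percentages, since each cell stays at one level.

5. Estimate uncertainty by resampling cultures and cells, which captures both sources of variation.

6. Record the trap design, filming time and number of slow cells resembling nonmotile controls. Readers need these details because the score describes confined motion and does not give a swimming speed.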